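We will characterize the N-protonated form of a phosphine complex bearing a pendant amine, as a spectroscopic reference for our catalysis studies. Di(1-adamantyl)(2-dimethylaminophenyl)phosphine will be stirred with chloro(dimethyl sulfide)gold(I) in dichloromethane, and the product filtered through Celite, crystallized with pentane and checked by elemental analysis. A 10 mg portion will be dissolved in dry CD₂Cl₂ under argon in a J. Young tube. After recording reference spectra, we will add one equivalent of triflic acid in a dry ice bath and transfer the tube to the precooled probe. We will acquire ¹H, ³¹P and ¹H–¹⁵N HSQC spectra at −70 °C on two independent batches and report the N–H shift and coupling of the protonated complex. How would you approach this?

Picture the complex as the acid arrives. Gold is held in a linear arrangement between phosphorus and chloride, and has little appetite for a third ligand, so the dimethylamino group remains available. The phosphorus lone pair is already committed to gold. Nitrogen is therefore the natural destination for the proton, and triflic acid is easily strong enough to put it there.

Could we lose chloride as HCl and make a different complex? That would trade a strong gold–chloride bond for weak triflate binding while leaving an amine unprotonated. With one equivalent, no silver and a cold sample, this looks unlikely. The bulky phosphine also discourages ligand redistribution, and our reference phosphorus spectrum gives us a comparison.

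Next comes the wait in the bath. Triflic acid can freeze at dry ice temperature, so it may dissolve gradually as we mix. Incomplete reaction would show up as remaining starting material or shifting, broadened signals. Brief warming during transfer should do little harm, because we expect a stable ammonium salt. Once in the probe, dry solvent and −70 °C should slow proton exchange enough to preserve the coupling, while the solvent stays liquid.

The proton will probably sit close to gold and may hydrogen bond to it or interact with triflate. That affects the shift, but it is part of the species we want to describe under these conditions. Sensitivity also seems manageable. We have roughly 15 micromoles, or about 25 to 30 millimolar, so a natural abundance nitrogen HSQC is feasible with patience. A one-bond correlation with a coupling of very roughly 70 hertz would directly distinguish the N–H from water or free acid.

I would go ahead as planned. I am fairly confident that the sample will be the intended N-protonated complex when measured, and the remaining risks should be visible in the spectra we are already collecting.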